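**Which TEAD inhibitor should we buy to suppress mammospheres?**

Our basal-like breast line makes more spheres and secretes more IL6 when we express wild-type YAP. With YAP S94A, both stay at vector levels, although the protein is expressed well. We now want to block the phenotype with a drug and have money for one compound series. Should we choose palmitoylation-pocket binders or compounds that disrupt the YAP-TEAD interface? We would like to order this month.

**Best answer**

Hold the order until you have depleted TEAD in your wild-type YAP cells. Both purchases assume that TEAD drives your phenotype, and the mutant only tells you that a region of YAP is needed. S94A also impairs association with SRF, or serum response factor. In basal-type mammary cells, losing TEAD can actually push IL6 and spheres up, so you could be shopping for the wrong target.

Start by checking which TEAD paralogs your line expresses, and hit them together with stable shRNA. You need four groups: vector and wild-type YAP, each with control or TEAD shRNA. Two more with SRF shRNA are worthwhile, since the evidence for that mechanism is slim and your line may differ. Don't substitute hyperactive YAP, whose anchorage-independent growth muddies sphere counts.

Next, make sure CYR61 and ANKRD1 drop. If they don't, fix the knockdown before interpreting anything. Skip CTGF, which answers to both factors.

For IL6 and spheres separately, compute:

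R = (YAP − vector with TEAD shRNA) / (YAP − vector with control shRNA)

Plot the raw values too, because knockdown may move the baseline. Confirm specificity by adding back shRNA-resistant TEAD, including DNA-binding and YAP-binding mutants to learn whether the effect involves the transcriptional complex.

If R is near zero and the cells are healthy, TEAD compounds are a reasonable investment, and you can pilot one from each class. An intermediate R could mean partial dependence or insufficient knockdown. If R is about one or greater, I wouldn't buy either series for this purpose, even though shRNA always leaves some TEAD behind.

In that case, spend the money on finding the partner. Run target-set enrichment on genes that rise within hours of YAP activation and deplete the nominated factors. For any hit, ask whether S94A weakens the association and whether depleting the factor reduces YAP at the relevant promoters.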